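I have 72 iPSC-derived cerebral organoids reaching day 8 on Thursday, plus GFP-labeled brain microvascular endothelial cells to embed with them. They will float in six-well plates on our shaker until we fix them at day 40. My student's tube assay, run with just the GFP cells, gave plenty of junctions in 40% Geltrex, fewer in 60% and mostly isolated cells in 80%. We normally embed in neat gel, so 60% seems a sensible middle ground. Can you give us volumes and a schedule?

Settling on 60% would leave you with easily broken droplets, and it would reject 80% for the wrong reason. Your tube assay had no tissue for the cells to reach. Around an organoid, the gel gradually disappears and hands them over to the expanding surface, where they connect and grow inward. That happens at 80% too, and those droplets tolerate handling.

1. Resuspend the cells at 10 million per mL in cold endothelial medium.
2. On ice, mix 400 µL of suspension with 1,600 µL of Geltrex, which includes some spare.
3. Embed each organoid in 25 µL on dimpled Parafilm, set for 30 minutes at 37°C, and rinse gently into anti-adherence-treated plates.
4. Culture statically for three days in one part endothelial medium to seven parts expansion medium, with 50 ng/mL VEGF.
5. Change to the corresponding maturation mixture, shake at about 85 rpm, and feed every three to four days.

The concentration advice rests on little evidence, and lots vary. Embed a few organoids at 70% and 90%, keeping 2,000 cells per µL. Compare intact droplets, CD31 coverage, junctions and ingrowth in sections, and dilute only if 80% gives inadequate networks and softer droplets survive.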